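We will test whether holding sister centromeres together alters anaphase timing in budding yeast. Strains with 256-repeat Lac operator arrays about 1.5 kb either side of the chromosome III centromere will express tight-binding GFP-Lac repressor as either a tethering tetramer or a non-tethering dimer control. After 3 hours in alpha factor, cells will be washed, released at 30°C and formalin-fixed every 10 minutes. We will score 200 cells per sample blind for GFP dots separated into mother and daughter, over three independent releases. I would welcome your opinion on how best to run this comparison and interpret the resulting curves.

The most plausible way for you to get tidy curves and a wrong conclusion is for the tether not to hold. Both strains would have bright dots, release well and divide together, and anaphase scoring would never reveal the failure. Individual repressor bridges are reversible, but hundreds of tight-binding sites make a useful restraint likely. I would expect partial tethering, which you can measure by comparing the two-dot fraction in metaphase, ideally during a Cdc20 arrest.

You could also mistake slow physical separation for late anaphase onset, since your marker is the very locus you have tethered. To matter at this sampling interval, the bridges would have to resist the spindle for several minutes after cohesin cleavage. That seems unlikely for noncovalent links that can peel apart one after another, and persistent links should show up as elongated spindles or divided nuclei with unresolved dots. Conversely, metaphase dots occasionally straddle the neck, but requiring clear separation into mother and daughter, with a DNA stain, should make that a small error.

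I would run the comparison as planned, with both strains side by side and samples taken to about 120 minutes. Score budding to align the releases, and add alpha factor back once most cells have budded to prevent a second cycle. Compare the time from half-maximal budding to the half-maximal rise in segregated dots within each run, since the later fall reflects cell division. My expectation is similar curves, rising at roughly 60 to 80 minutes, because a centromere tether need not prevent attachment or tension within kinetochores. With tethering confirmed, overlap means no delay larger than roughly 5 to 10 minutes. A reproducible rightward shift would indicate a checkpoint delay if Pds1 also persists longer and deleting MAD2 removes the shift.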